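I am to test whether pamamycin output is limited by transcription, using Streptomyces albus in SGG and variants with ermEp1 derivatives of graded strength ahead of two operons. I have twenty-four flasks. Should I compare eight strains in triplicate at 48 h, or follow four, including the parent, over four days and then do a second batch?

The first design reads unlike systems through one window, so fit to the window can masquerade as ability. Grid-cell analysts face this: recordings beat simple simulations when high-activity moments are selected, and lose when moments are drawn randomly.

My window would sit on the parent's peak. Unfinished variants would score low, and I might conclude that extra transcription achieves nothing.

Constitutive in name, ermEp1 derivatives can nevertheless delay product from about 12 h to 24 h and stretch production by days. I'll take the second design, sampling product, biomass and both operons' RNA every 12 h to at least 96 h, more closely between 12 and 30 h. Then I'll relate maximum yield separately to timing, strength and balance.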